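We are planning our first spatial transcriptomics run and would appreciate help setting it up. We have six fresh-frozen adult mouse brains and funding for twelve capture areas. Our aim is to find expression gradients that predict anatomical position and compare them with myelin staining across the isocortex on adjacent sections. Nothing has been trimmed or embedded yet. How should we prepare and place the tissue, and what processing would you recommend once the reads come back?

I'd use coronal hemisections, which fit a 6.5 mm Visium area, with two per brain staggered across twelve anteroposterior levels. For stronger replication, use four levels with three animals each.

1. Hemisect without thawing, embed in chilled OCT, and keep the subcortex for both registration and fitting.
2. Check that RIN is at least 7, and practice placement and any permeabilization optimization on spare hemispheres.
3. Cut at 10 µm, keeping the whole hemisection inside the frame and mixing animals and levels across slides.
4. Postfix adjacent sections for MBP immunostaining in one batch.
5. Sequence 25,000 to 50,000 read pairs per covered spot, run Space Ranger, and register to the Allen atlas.
6. Pool spots by position and cortical depth, normalize all structures together, and fit PLS against coordinates before selecting isocortical scores. Contrasts between structures may help define the gradients. That benefit is uncertain in mice, so also fit isocortex alone, validating both on held-out animals.

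Control for depth and spatial autocorrelation when comparing myelin, since layers will otherwise dominate.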